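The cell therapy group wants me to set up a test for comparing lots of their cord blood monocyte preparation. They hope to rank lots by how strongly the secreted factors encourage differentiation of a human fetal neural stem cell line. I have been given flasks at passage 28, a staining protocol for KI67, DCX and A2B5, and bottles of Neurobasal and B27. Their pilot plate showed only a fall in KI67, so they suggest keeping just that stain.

A differentiation count reflects the recipient cells' medium and passage as well as whatever is added to them. Neurobasal/B27 can keep DCX and A2B5 flat while monocyte factors still lower KI67. If I drop those stains now, I may discard the very activity the group wants to measure.

First, and most importantly, I will choose the recipient base. I will start with KnockOut DMEM/F-12 plus 2% B27 and compare Neurobasal/B27 using a single conditioned batch, judging both by replicate scatter and their response to a known inducer. I will keep B27, since N2 can be too noisy for screening.

Second, I need stock below passage 10. At the age of these flasks, I could lose the whole A2B5 increase and about a third of the DCX increase. Neither sphere formation nor NESTIN, SOX1 and SOX2 staining would guarantee responsive cells.

Third, I will condition separately, with one million monocytes per millilitre for 48 hours in serum-free StemPro neural medium, and check viability. Neurobasal/B27 can reduce monocyte survival, and RPMI with 10% serum can suppress differentiation by itself.

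Fourth, I will treat for eight days at 5%, 12.5% and 25%, pairing every dose with medium incubated identically without cells.

Fifth, I will repeat independently and model each marker as percent positive ~ conditioning × basal medium × dose + (1 | experiment). I will add donor effects for the lots, plus conditioning × passage if I include the old flasks. The interactions matter because bases with similar averages can respond differently.

These settings rest on exploratory work with one embryonic stem cell-derived line, so my comparison must establish whether they suit fetal cells and cord blood. I will label the pilot as specific to its medium and passage, and possibly masked. I will accept a proliferation-only effect if it persists in young cultures across bases where the inducer works. Even a clear rise would show only early differentiation, without proving maturation or benefit in patients.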